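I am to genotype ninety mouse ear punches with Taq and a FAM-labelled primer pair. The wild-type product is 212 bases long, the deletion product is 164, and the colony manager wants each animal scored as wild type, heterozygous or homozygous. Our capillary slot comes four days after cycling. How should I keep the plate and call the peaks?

The finished reactions will be waiting with their enzyme and substrates still present, and such mixtures can go on turning the first product into a later one. With Taq, an already A-tailed fragment can gain a second untemplated base even at 4°C, probably through residual polymerase activity. The longer peak grows at the expense of the true one. If I were distinguishing variants one base apart, I would freeze the plate promptly or add EDTA or formamide.

For that to produce a wrong genotype, though, one base has to matter, and my alleles are 48 apart. Even complete conversion would give 213 and 165, which are just as easy to assign. Partial conversion would merely split each peak.

I'll keep the sealed plate in the refrigerator, away from light, and score signal near 212 as the wild-type allele and signal near 164 as the deletion.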